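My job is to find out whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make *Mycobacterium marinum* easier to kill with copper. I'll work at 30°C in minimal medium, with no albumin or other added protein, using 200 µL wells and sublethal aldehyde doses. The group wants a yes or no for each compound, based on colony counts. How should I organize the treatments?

The usual worry is that protein supplements will soak up the copper, but this medium has none.

What gives me pause is that I need verdicts on two different substances, and I'm inclined to draw up just one calendar. A common timetable can sit close to one candidate's needs and far from another's, and the mismatch then passes for an inherent weakness. I remember that some fly strains look short-lived in sealed wells changed weekly, probably because of condensation, while another strain does fine on that routine.

My version of the changing interval is the gap between aldehyde and copper. Whichever gap I pick, I could underrate one compound and hand over a false no.

In *M. tuberculosis*, that gap can turn sensitization into protection. Methylglyoxal helps copper kill when they go in together, but leaves extra survivors when it goes first. pHBA helps when it leads by a day, and seems to protect when added together. I couldn't have reasoned that out, and I can't assume it transfers to my species.

So each aldehyde gets two arms, one dosed 24 hours before copper and one dosed with it. Both get a copper series, plus untreated and single-agent controls that spend equally long in medium. I'll confirm each direction independently and attach the schedule to every answer.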